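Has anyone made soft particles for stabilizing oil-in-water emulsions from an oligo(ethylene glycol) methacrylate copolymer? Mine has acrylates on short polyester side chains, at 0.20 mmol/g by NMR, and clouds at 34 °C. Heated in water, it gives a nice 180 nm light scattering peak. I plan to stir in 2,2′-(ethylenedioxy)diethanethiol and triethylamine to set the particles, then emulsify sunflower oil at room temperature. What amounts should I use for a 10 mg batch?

You need about 0.18 mg of dithiol, but how you introduce it matters most. Put it in tetrahydrofuran (THF) with the polymer and amine, and drip that solution into hot water.

Your polymer forms particles when hot whether or not any bonds form. With the reagents supplied in water, you can get a lovely peak and still have only dissolved chains by the time you add the oil. The working explanation is that collapsing chains leave the small molecules in the water, while precipitation from a shared solvent captures them. I would not trust them to diffuse in afterwards.

For one thiol per acrylate, the calculation is 0.5 × 0.010 g × 0.20 mmol/g = 1.0 µmol of dithiol.

First bring 60 mL of deionized water to 70 °C in a vented flask in a fume hood, remembering that THF boils at 66 °C. Keep formulation salts out, or expect much bigger particles. Dissolve your 10 mg of polymer in 20 mL of THF, add 0.18 mL of a 1 mg/mL dithiol solution in THF, and finish with catalytic triethylamine. Start dripping immediately, with strong stirring, so little reacts beforehand. Leave it at 70 °C for two hours. The THF should take around an hour to evaporate.

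Before emulsifying, measure both diameter and count rate hot, at 15 °C and after warming again. You want particles that expand and then shrink back. If the counts drop almost to the blank, revisit your NMR integration and vary the dithiol and catalyst. Cryogenic electron microscopy is also worthwhile, as the peak may represent clusters of smaller particles.

Bear in mind that this recipe derives from one related copolymer, and neither reagent partitioning nor late addition has been tested directly. The cooling check will tell you whether it suits yours.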